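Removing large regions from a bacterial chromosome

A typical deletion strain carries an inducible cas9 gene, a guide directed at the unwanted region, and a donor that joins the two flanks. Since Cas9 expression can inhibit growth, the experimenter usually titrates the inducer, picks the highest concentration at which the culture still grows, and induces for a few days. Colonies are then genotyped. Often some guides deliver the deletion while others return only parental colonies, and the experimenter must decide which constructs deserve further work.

Retest the unproductive guides with a short, strong induction before discarding them. A growth titration measures tolerance of continuous expression. Cells can survive several times the arresting concentration for about one generation and recover once the inducer is gone. This can reveal activity in weaker guides, probably because Cas9 was limiting.

1. Set the pulse at roughly five times the concentration that arrests growth. Keep it below what the parent lacking Cas9 tolerates.
2. Grow the editing strain under selection without inducer.
3. Wash the cells and induce in fresh medium for one generation. Withdraw selection for any marker that repair will remove.
4. Plate without inducer, in soft agar if the species requires it, and allow colonies to form. Slow growers may need a week.
5. If repair eliminates an integrated donor's resistance marker, patch colonies with and without that antibiotic to find sensitive candidates.
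6. Verify candidates by PCR with primers outside the homology arms, followed by sequencing.

For a 95% chance of finding a deletion present at frequency p, examine about 3/p colonies, or 300 at 1%. Conversely, finding none among n colonies only places the frequency below about 3/n under the induction used.

Pulsing rests on limited evidence, and neither dose nor duration is a proven optimum. In an unfamiliar system, run a few pulse concentrations beside uninduced and mildly induced controls. Measure survival and confirmed deletion frequency, and adopt the condition with the best frequency that still leaves enough colonies.

Adjust Cas9 induction before strengthening the guide promoter. Guide choice still matters, and some guides will fail regardless, but predicted spacer pairing energy should serve only as a tiebreaker. Where mild induction already works, a pulse mainly saves time. It should not be expected to help if the inducer is itself toxic, the promoter is saturated, or repair is limiting.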